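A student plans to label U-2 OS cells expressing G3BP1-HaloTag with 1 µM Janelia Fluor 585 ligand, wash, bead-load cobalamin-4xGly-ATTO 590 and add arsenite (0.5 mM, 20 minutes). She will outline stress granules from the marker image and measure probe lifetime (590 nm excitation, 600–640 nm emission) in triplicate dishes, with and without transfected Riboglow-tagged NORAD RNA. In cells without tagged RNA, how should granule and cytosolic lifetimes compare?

Without tagged RNA, I'd expect the probe to stay quenched by cobalamin, with a short lifetime of roughly 1 ns everywhere. Granule crowding might nudge that, but probably only slightly.

The detector, though, times every photon between 600 and 640 nm, so what else emits there? Janelia Fluor 585 absorbs near 585 nm and emits near 610 nm, squarely within these settings. Bound to HaloTag, it is bright, survives washing and has a lifetime of roughly 3 to 4 ns. Arsenite concentrates it, on G3BP1, in exactly the regions she will outline. If it supplied just a fifth of the decay amplitude, a 1 ns average would become about 1.5 ns. Against a quenched probe, it could easily supply more. Even with no probe loaded, I'd expect bright, long-lived granules in this channel.

So granules should show a longer apparent lifetime than cytosol without any tagged RNA, mimicking NORAD recruitment. Diffuse G3BP1 will raise the cytosolic value too, though less. I'd confirm this in marker-only cells, then switch to a well-separated label, such as a green Halo ligand, and check that it leaves the probe channel dark.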